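A yeast geneticist would naturally assume that two healthy tagged strains will give healthy double-tagged offspring. Yet tags on the arginine synthesis proteins Arg2 and Arg5,6, each tolerated singly, can together halt growth without added arginine, possibly by overtaxing a shared enzyme assembly.

Combination can also conceal. In nematodes, deleting repressive elements from the lin-28 gene raises its expression and disturbs development. If the protein bears a fluorescent tag, which slightly weakens it, the same deletion leaves the animals looking normal.

In both cases, a seemingly innocent tag determines the outcome of a second change.

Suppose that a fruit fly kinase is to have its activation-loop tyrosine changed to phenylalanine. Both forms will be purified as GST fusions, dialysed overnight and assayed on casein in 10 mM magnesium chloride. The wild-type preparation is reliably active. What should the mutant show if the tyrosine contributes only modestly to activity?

The tempting answer is a modest drop. But GST is the seemingly innocent tag here, and the substitution is the second change. The drop could be exaggerated, as in yeast, making the residue look essential, or masked, as in the worm.

Analogy cannot choose between these. One plant kinase gives reason to suspect exaggeration: its corresponding mutant is almost inactive with GST but active with maltose-binding protein, though both wild-type fusions work.

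To settle the fly case, purify wild type, mutant and a kinase-dead control under both tags, and assay tag-free portions too. Using equal molar concentrations, calculate (mutant rate − dead rate) / (wild-type rate − dead rate) for each format. Call the contribution modest only if the ratio is modestly reduced in every format. Differences exceeding those between independent preparations must be reported as construct-dependent.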